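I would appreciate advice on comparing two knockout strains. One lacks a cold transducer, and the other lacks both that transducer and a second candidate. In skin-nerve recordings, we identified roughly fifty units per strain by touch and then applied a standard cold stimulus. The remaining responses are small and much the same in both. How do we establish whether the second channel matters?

Reporting that it makes no difference could understate the sensitivity left in the single knockout and hide a real contrast between strains. Fifty units describe common fibers, but can entirely miss a powerful class comprising up to about 6%, even one that responds to touch.

Keep those units for estimating prevalence, and add an independent ice search in every genotype, including wild type. Maintain the skin at 33–35°C under fast flow, as cooler baths can mask fibers that activate near 30–32°C. Record from thin filaments while guiding a small ice cube just clear of the corium. When brisk firing follows the ice, ring the field, establish that it is a single unit, rewarm it and deliver a 60-second ramp to about 7°C. Test it mechanically afterward.

Examine 100 or more filaments per knockout, counting negative and multi-unit ones in the denominator. Display spike totals, peak rates, thresholds and adaptation by search method, using a shared baseline. A class missing from the double knockout after equal effort is still only suggestive, so see whether a blocker silences it in the single knockout.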